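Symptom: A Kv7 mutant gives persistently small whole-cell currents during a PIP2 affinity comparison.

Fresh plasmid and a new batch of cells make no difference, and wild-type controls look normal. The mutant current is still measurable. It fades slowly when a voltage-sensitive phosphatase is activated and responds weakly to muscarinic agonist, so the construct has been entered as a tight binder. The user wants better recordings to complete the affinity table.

Explanation: Resting Kv7 current depends on how well the membrane's PIP2 supply meets the channel's requirement, whereas a depletion response also depends on how quickly the channel reacts. The small current may therefore mean that this supposed tight binder needs extra PIP2. Slow lipid exchange could protect it in both depletion tests, so one does not validate the other.

Action: Do not add more channel DNA to enlarge the signal. Find out whether PIP2 restores it.

1. Prepare mutant and wild-type cells, each with and without the PIP2-producing enzyme PIP5K. Use equal channel DNA and the same subunit composition throughout.

2. Divide current at a saturating voltage, such as +40 mV, by cell capacitance. Keep these absolute densities, as normalized traces and activation midpoints can conceal the difference.

3. Compute F as the mean density with PIP5K over the mean without it. Expect wild-type heteromers to gain roughly half again and Kv7.2 homomers to nearly triple, which is why the reference must match. Bootstrap differences in F and record unresolved ones as ties.

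4. Measure surface expression, and consider a pore mutant as a control. Normal expression with full rescue supports an increased PIP2 requirement. Set partly rescued constructs aside, because very weak binding and defects in trafficking, coupling or conduction all remain possible.

5. Use separate cells for the phosphatase protocol: −20 mV for 2 seconds, +100 mV for 10 seconds, then −20 mV for 30 seconds or longer. Log decay and recovery half-times without combining them into a binding constant.

6. Correct the table. Enter high F with slow decay and recovery as an increased requirement with altered kinetics, and high F with fast decay as lower apparent affinity. Reserve higher affinity for low F, robust basal current and slow decay.

Limits: Support for this reversal comes from a single residue, and its mechanism is unproven. Mutants at direct PIP2 contacts may behave conventionally. Rescue cannot distinguish binding from gating, so verify key entries with excised-patch diC8-PIP2 curves.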